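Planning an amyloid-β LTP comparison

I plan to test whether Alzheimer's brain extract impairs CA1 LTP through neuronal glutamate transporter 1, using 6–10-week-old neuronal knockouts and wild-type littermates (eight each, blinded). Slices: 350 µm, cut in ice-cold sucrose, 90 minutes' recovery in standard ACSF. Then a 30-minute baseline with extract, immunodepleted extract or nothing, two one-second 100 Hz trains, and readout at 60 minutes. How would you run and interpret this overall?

The step I'd look at hardest is slicing. Cutting releases glutamate, and although cold sucrose limits the damage, rewarming in standard ACSF restores sodium, calcium and NMDA receptor activity. Terminals lacking GLT-1 may cope less well, and immunodepletion wouldn't control for that. To mislead you, the injury would have to weaken transmission or shift plasticity enough to mask the extract's effect. Your mice are young, and astrocytes retain most of the tissue's GLT-1, so I think that is unlikely to dominate. Your untreated knockout slices provide the main check.

The extract also brings buffer, salts and, unless dialysed, glutamate, which might affect knockouts more. The depleted extract carries those too, so it should expose any such effect. Use mock-depleted material as your active extract to match bead exposure and handling losses, and confirm amyloid-β removal.

I'd run the design as planned, with all three treatments on slices from each mouse. Record input-output curves, fibre volleys, paired-pulse ratios and rejected slices by genotype, then test the genotype-by-treatment interaction on fEPSP slope at 55–60 minutes. If active extract suppresses wild-type LTP but spares knockout LTP, while untreated and depleted groups potentiate normally, that supports a requirement for neuronal GLT-1. Equal suppression argues against one. If untreated knockouts already have weak responses or poor LTP, don't read a smaller extract effect as protection. In that case, repeat both genotypes with a reversible glutamate receptor antagonist, such as kynurenate, during cutting and recovery, washing it out before recording.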